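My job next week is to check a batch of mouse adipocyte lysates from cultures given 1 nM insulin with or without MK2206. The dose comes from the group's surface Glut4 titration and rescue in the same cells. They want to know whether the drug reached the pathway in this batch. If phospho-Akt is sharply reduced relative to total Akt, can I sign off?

I'd be wary if I were raising the dose to erase AS160 phospho-T642, which can linger in these adipocytes after Glut4 movement has stopped. That varies between labs and needs checking locally before anyone doses by that band. But our dose already rests on translocation, and I'm only being asked whether the inhibitor reached the pathway. A phospho-Akt blot answers that.

I'll compare insulin plus drug against insulin plus vehicle, using unsaturated exposures and a basal lane. If the normalized signal drops clearly, I'll sign off.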